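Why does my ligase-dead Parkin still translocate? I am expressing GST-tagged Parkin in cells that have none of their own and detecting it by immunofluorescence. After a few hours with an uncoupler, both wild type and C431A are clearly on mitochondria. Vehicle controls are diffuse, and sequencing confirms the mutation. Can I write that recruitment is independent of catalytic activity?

That sentence would credit Parkin with something your tag is probably doing. Normally, Parkin deposits ubiquitin, PINK1 phosphorylates it, and the new phospho-ubiquitin attracts more Parkin. C431A cannot run this loop, so it is recruited poorly with GFP or HA. GST is a dimer, however, and that is enough to restore visible translocation. Each molecule that finds scarce phospho-ubiquitin probably brings its partner along, perhaps also gaining avidity.

Test wild type and C431A with both GST and HA, and base your claim on the HA pair. Include GST-C431A with A320R, which disrupts phospho-ubiquitin binding and should abolish the rescue. Give three hours of uncoupler or vehicle, and score over 100 cells per condition in each of three experiments.

The evidence for this rescue comes from overexpression in one cell line, so run the comparison in yours, and do not infer normal kinetics or mitophagy.

The effect is also useful. Oligomeric Ash-Parkin C431A can trap an E2 fused to tetrameric Azami-Green, turning a fleeting interaction into visible foci.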